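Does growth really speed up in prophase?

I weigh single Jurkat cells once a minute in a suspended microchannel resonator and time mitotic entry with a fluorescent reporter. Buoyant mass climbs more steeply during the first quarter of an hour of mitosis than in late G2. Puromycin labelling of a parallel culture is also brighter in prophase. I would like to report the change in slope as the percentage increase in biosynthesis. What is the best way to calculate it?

Repeat the weighing with mitotic swelling blocked before you calculate that percentage. Animal cells swell on entering mitosis, and solutes accompanying the water can register as mass. If a cell normally gains 2% in 15 minutes, another 0.3% inflates its rate by 15%. Your puromycin signal cannot exclude this, because translation can rise while swelling produces the extra slope.

Add vehicle or 10 µM EIPA, a sodium–proton exchange inhibitor, one to four hours before mitosis and leave it in. Adjust the dose until volume measurements show suppressed swelling with G2 growth intact. Fit the last 30 minutes of G2 and first 15 of mitosis, divide each slope by its window's mean mass, and compare mitotic-to-G2 ratios between treatments.

Also measure prophase translation in both treatments with ten-minute O-propargyl-puromycin pulses, normalised to G2. If it is unchanged, the EIPA ratio is your better biosynthesis estimate, and any excess that vanished is swelling-associated. If it falls, you cannot separate the two. The supporting evidence is thin and EIPA has other effects, so both checks matter.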